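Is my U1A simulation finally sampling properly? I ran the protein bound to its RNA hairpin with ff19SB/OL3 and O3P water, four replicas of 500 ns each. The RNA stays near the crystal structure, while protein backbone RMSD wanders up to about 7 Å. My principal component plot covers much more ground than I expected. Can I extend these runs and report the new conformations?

Best answer: Rule out damage first. With ff19SB/OL3, polarizable O3P can disorganize a protein within hundreds of nanoseconds while its RNA looks normal. Inspect the component loadings and view the mobile residues, especially long loops and termini, because unraveling also widens that plot.

Move production to fixed-charge water, running both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. You need both because OPC can look fine at 500 ns, then disrupt interfaces or intricate RNA folds over microseconds. Evidence is limited, so follow your own interface and any RNA tertiary contacts throughout.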